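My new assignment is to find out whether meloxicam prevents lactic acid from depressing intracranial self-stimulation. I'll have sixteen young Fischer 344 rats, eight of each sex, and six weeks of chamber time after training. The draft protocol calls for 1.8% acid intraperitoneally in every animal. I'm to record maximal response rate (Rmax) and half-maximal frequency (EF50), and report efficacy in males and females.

The acid needs attention first. At 1.8%, Rmax falls in females of this strain but not males, so half my rats could give meloxicam nothing to prevent. Moving everyone to 5.4% would cover the males, but thin evidence says females might barely respond afterward and still be impaired in two weeks. I won't do that to them.

Not every lab finds the same pattern, so I'll check with three rats of each sex. Once Rmax and EF50 hold within 15% of their means for five sessions, they'll get saline, 0.9% and 1.8%, ascending on separate days at 1 ml/kg. I'll record both measures before and after, adding small increments only if Rmax doesn't fall. Every retest waits for the original baseline, since daily percentages would hide a lasting slump. Ketoprofen, 3 mg/kg subcutaneously 30 minutes ahead of acid, will be my positive control.

A similar, partial, reversible drop at one concentration means I keep a single protocol. Otherwise I'll aim for equal Rmax drops with a concentration for each sex, and analyze meloxicam within each.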